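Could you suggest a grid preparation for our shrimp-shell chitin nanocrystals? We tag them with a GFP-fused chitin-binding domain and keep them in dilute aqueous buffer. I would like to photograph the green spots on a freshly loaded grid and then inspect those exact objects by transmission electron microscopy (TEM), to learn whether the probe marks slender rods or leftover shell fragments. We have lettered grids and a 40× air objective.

Deposit the particles in 1% gelatin before you take either image. From buffer alone, rods can slide and gather as the grid dries, so you could credit a fragment with light that came from a rod. Alignment beads cannot undo independent movements, and drying beforehand dims GFP badly. Gelatin holds cellulose nanocrystals apart and in position while leaving them fluorescent and visible in TEM. Evidence is limited even for cellulose, so treat your first chitin grid as a validation.

Start with labeled particles at 0.002 mg/mL and add the same mass of 2% gelatin. Warm this for 15 minutes at 45 °C, then bring it to room temperature. Leave 5 µL on a Formvar/carbon finder grid for 2 minutes and blot. Photograph spots in the openings straight away, noting the letters. Once the grid is dry, take it to TEM unwashed and unstained.

Before identifying any shapes, verify that your probe stays bright after warming, that gelatin alone is dark, and that groups of neighbors keep their arrangement between instruments.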